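Anyone making rotating rings from myosin-driven actin would assume that more filaments mean more rings, since rings arise by collision. From my reading, heavy loading gives fewer and later ones, probably because crowded filaments stay in straight streams.

I find a similar reversal in shrimp work. Frozen digestive gland releases its nuclei simply on thawing in buffer, and the customary detergent can wreck them, probably because they are already exposed. Both jobs go worse with more of what supposedly helps.

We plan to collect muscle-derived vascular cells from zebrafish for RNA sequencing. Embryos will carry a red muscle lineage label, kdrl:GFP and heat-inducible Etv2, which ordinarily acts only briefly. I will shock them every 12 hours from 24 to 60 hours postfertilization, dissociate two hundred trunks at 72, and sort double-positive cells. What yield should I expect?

This plan also keeps applying a treatment after it may have done its work, when further doses can cost more than they add. The three later shocks are my surplus actin or needless detergent, and sortable cells are my rings or nuclei. I would overestimate the harvest, then probably blame the dissociation for an empty tube.

The analogies can't supply a number, but the behaviour of Etv2 is known. Four pulses at this spacing leave essentially no ectopic kdrl:GFP, whereas one leaves a robust response. As planned, I should expect almost nothing.

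I'll switch to a single half-hour at 38.5°C at 24 hours, and compare it with two and four shocks under the microscope at 72 before booking the sorter. Any human culture counterpart gets its own pilot, including days of continuous induction with and without withdrawal, since those cells can convert while ETV2 stays on.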